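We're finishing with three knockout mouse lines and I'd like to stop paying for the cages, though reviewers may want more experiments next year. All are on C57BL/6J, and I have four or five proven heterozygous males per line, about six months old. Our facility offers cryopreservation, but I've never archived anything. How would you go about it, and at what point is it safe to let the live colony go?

I'd freeze sperm from all three lines now, and let each colony go once a thawed sample has passed a recovery test. Sperm is cheap to archive, suits single knockouts on C57BL/6J, and your males are a good age.

Re-genotype them, then submit two or three per line, ideally separated from females for about a week. Collection is usually terminal, so keep the others as backup. Ask for 15 to 20 straws per line, labeled by male and split between two tanks, preferably in different buildings. Frozen B6J sperm fertilizes poorly with older protocols, so check that the facility uses the CARD method or equivalent.

The minimum test is IVF with development to blastocysts, but for an irreplaceable line I'd wait for live pups carrying the allele, usually two to three months. Keep a breeding cage or two until then, and store tissue and the genotyping protocol.

Recovery gives hets and wild types, so allow six to eight months to reach an adult homozygous cohort. If that's too slow for a revision, keep the line reviewers will most likely ask about, or freeze homozygous embryos if the knockouts are fertile. Bank fixed and frozen knockout and control tissues before closing down, and try the MMRRC, which may archive accepted lines at little cost.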